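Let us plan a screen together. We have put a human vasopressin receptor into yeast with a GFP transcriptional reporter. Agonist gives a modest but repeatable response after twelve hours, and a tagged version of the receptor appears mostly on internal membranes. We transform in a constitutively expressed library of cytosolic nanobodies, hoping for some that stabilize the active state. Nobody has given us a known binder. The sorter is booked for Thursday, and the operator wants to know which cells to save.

Notice that most of the receptor is stuck inside, and the nanobody is present while that receptor is being made. A stabilizer could therefore help it reach the surface. Below saturation, the fold change in output is roughly the fold change in surface receptor times the fraction of signaling each receptor retains. Suppose delivery rises sixfold while competition with G protein halves signaling. That cell is three times brighter, and a dim gate loses it.

Such binders can increase agonist responses twofold to over tenfold without lifting the baseline. Yet other pairs shut signaling down, and the enhancement evidence covers just one receptor, with chaperoning inferred from correlation.

Having no benchmark, we tell the operator to save both tails separately, with agonist present. We sort the bright pool again without agonist, keeping baseline cells to remove constitutive activators. Then we retransform clones and titrate them against an irrelevant nanobody. We measure surface receptor to test chaperoning, try an unrelated receptor for specificity, and look for an agonist-affinity shift to establish conformational preference.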